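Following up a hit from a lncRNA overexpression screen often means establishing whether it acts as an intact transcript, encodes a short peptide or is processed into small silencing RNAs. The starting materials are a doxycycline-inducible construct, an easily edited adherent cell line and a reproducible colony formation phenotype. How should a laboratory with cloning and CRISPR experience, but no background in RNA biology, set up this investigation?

Start with a mutant panel, using colony formation as the readout. Match expression by RT-qPCR, titrating doxycycline from about 10 to 1,000 ng/mL alongside a treated empty vector.

- To test for a peptide, disrupt each plausible reading frame with a start mutation or early frameshift. Also express each alone, synonymously recoded, since activity then implicates the peptide.
- To test for small RNAs, induce in fresh DICER1 and DROSHA knockout pools, confirming miRNA loss. Compare each with its uninduced control, as knockouts often grow poorly. Deleting AGO2 leaves other Argonautes working and can disable transfected siRNAs while sparing expressed guides. This may vary between lines, so check that seed-acting shRNAs expressed the same way stop working before counting persistence against silencing.
- If the phenotype survives both tests, map it with five or six tiled deletions.

Outsource small RNA-seq, ideally from a pan-Argonaute pulldown, if the knockouts rescue or are too sick to score. Do so too before crediting the intact transcript, since fragments can load without Dicer or Drosha. Finally, check relevance by activating the endogenous locus with CRISPRa.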